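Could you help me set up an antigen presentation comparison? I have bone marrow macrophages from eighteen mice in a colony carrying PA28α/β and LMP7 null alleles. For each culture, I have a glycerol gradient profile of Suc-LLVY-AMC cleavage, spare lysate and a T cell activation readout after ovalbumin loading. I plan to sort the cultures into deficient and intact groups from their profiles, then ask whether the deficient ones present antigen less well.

Sorting by peak height is customary, but it can put deficient cultures in your intact group and blur the presentation difference. Cleavage may barely move without PA28, while LMP7 loss has been linked to lower, unchanged and higher activity, for unknown reasons.

Immunoblot all eighteen lysates for PA28β and LMP7. Group them as lacking either, both or neither, and only then compare T cell responses. Because laboratories disagree, run known wild-type cells and each knockout through your own gradients before attaching any meaning to the profiles.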